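Seizures can appear some six weeks after a slow calcium indicator is delivered at high dose to the mouse dentate gyrus, then fade before the final check. The indicator makes the neurons more excitable, possibly by buffering their calcium. I would have called those recordings baseline activity.

I've also been reading about MitoTracker Red, which can make Arabidopsis mitochondria look elongated, perhaps through membrane voltage changes or nonspecific binding. Stained controls agree nicely because all share the bias. In both cases, the supposedly untreated group has received something active.

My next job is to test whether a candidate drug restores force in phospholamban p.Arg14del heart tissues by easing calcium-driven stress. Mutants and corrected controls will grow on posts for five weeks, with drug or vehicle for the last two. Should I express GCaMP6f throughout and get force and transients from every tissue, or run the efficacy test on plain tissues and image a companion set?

With the first design, even my vehicle group would carry a resident probe acting on the pathway I hope to treat. That can move the baseline before dosing starts. My vehicle mutants would be like the stained seedlings, consistent but altered. Here the alteration happens to be helpful: GCaMP6f strengthens these mutants, probably by buffering calcium, and slightly weakens controls. A gap of about half can narrow to a fifth. I suspect a useful drug would then have little left to repair, and I might discard it.

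I'll take the second design, because the sensor amounts to another treatment. Both the disease deficit and the drug's benefit will come from untransduced tissues, starting with eight per genotype and treatment, at matched age, pacing and external calcium. The companion set gets sensor and dose-matched empty-vector arms in both genotypes. I'll repeat across batches, test the genotype-by-vector interaction on log force, and label all GCaMP6f traces from mutants as potentially rescued.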